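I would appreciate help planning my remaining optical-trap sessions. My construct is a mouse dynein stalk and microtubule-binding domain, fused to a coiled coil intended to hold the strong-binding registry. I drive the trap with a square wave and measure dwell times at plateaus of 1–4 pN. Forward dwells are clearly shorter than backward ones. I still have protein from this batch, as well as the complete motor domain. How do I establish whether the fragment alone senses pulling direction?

Spend those sessions on slow ramps with the same batch. A square wave can load the bond at thousands of pN/s and produce an asymmetry that disappears under gentle loading. Plateau dwells may therefore reflect how the force arrived. Neither extra events nor dropping early releases will repair an altered bond.

1. Park the trap and sweep the stage back and forth along the microtubule at constant speed. Set stiffness times speed to 5–6 pN/s, using 0.06 pN/nm at 90 nm/s for strong binding or 0.025 pN/nm at 225 nm/s for weak binding.
2. Accept only attachments starting at zero force. Reject any rebinding before the bead has returned to the trap center.
3. Fit a line to the final 200 ms before each rupture to obtain the real loading rate, r(F). Compliance lowers it below nominal and makes it vary with force.
4. Calculate k(F) = r(F)p(F)/S(F) for each direction, where p is the probability density of rupture forces and S is the fraction still bound at F.
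5. Bootstrap confidence intervals, and compare forward and backward rupture forces with a Kolmogorov–Smirnov test.
6. Run the complete motor domain without nucleotide as a positive control. It should withstand noticeably more force backward.
7. Check low-force rates against unloaded fluorescence lifetimes, allowing that vertical trap forces may hasten release.
8. Verify the registry by cross-linking the fragment's own helices and comparing it with a similarly cross-linked motor domain. Fusion alone may not hold the conformation, which could hide real asymmetry.

The deciding comparison is an overlay of ramp and square-wave rates, separately for each direction. Where they agree, your dwells remain usable. If they differ, report a protocol-dependent asymmetry and vary the jump's rise time. This discrepancy is documented for only one fragment, and the loading spike is a suspected cause with no known safe threshold.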